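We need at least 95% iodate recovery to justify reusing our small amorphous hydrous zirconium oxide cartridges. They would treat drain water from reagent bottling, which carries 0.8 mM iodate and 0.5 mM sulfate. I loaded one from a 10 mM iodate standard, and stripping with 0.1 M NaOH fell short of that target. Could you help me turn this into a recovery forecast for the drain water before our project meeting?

Your cartridges may still pass. A concentrated standard without competitors creates a resistant residue that mostly disappears when the feed is weaker and contains sulfate. Neither its percentage nor its amount per gram transfers to your drain water. Sulfate may keep iodate off the irreversible sites, although this is unconfirmed.

Saturate a new cartridge with drain water, rinse, strip fully with 0.1 M NaOH, and divide iodate recovered by net iodate captured. Repeat several times, restoring the bed with 0.1 M HCl, and compare the later cycles with your target, reporting the first separately.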